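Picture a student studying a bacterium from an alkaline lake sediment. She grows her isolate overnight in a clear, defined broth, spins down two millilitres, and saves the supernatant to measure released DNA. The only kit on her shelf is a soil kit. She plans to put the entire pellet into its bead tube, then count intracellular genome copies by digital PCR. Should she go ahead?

Yes, she should. Loading everything becomes risky when environmental solids enter the bead tube, because they can lose more DNA than their attached cells contribute. That effect varies between matrices and laboratories, so with actual sediment you would check it by comparing whole-cell spike recovery with and without the solids. But her cells grew in clear broth. The sediment is only where the strain came from, and her pellet contains no grains to remove. She should resuspend it in lysis buffer, bead-beat all of it and finish the kit as written.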